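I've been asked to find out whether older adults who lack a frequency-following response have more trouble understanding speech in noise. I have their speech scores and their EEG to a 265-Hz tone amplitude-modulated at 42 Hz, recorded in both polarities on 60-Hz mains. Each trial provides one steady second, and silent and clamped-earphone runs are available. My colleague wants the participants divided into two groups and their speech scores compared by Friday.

The comparison depends on who goes into the group without a response. If I sort on 265 Hz alone, it may include people who phase lock detectably only at the sidebands, 223 or 307 Hz. That pattern occurs in healthy listeners, and even a few misplaced people could distort a small group's mean.

Neither sideband is a mains harmonic, so I'll test all three frequencies in everyone before opening the speech scores. I'll take the difference between polarity averages, transform the unpadded second, and divide each target's power by the mean of 20 surrounding bins, leaving out mains and other response frequencies. Any ratio above 4.54, from F(2, 40) at 0.05/3, places that person among the responders. Matched numbers of silent epochs will check chance detections, and the clamped runs will check leakage.

I have little evidence on how often older adults respond only at a sideband, so I'll count those cases. Then I'll compare speech scores, labeling the remaining group "not detected" and checking whether its members simply had noisier recordings or fewer trials.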